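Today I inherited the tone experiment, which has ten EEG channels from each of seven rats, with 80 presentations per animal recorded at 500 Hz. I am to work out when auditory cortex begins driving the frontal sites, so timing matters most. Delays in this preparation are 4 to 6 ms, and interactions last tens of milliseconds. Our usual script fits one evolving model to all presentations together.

Is there any reason to change the script? Joint General Linear Kalman Filter fits can overfit and lose the driver when rates of 1000 Hz or more, with their many lags, meet adaptation constants around 0.02. These recordings are at 500 Hz, where three lags cover the longest delay, so that concern does not apply. The interactions are also long enough to resolve. I will fit the presentations jointly as usual, with both constants at 0.02, benefit from the quicker tracking, and make my routine checks of outflow and latency.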